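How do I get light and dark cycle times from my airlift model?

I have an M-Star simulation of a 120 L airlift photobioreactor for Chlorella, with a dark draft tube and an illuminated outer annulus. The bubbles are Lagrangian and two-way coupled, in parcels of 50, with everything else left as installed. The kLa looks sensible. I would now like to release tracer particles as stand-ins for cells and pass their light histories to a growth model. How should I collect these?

Best answer: First set the third-law coupling exponent, n, to 1 and rerun the flow. A parcel of N bubbles pushes the liquid with N^n times one bubble's force. M-Star has defaulted to 0.5, so check your version. At that value, your 50 bubbles push like seven, the loop runs at about half speed, and your light and dark periods come out roughly twice too long. The kLa still looks sensible because slower circulation retains bubbles and adds interfacial area.

Keep parcels as small as you can afford. Compare time-averaged velocity, holdup and kLa separately with an N = 1 run, in a smaller geometry if necessary, and check circulation and holdup against the real vessel.

Full coupling should work at your scale, but look for an unstable surface or local gas fractions above one, particularly if you later model a production unit.

Then release your tracers, log each entry into and exit from the draft tube, and give the growth model the resulting sequences of dark and lit intervals.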